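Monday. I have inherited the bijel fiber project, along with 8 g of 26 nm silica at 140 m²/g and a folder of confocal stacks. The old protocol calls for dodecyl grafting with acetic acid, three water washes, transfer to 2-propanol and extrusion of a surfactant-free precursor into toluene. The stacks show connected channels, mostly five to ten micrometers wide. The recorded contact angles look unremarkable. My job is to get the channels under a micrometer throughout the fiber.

These images arise when alcohol leaves the precursor, the liquids separate, and particles jam the growing interface. The widths therefore reflect the state in which the particles arrived, including charge carried over from their last water. With acetic acid and only three washes, that water was probably near pH 3.

My instinct says that this is helpful, since less charge should mean faster adsorption. But the effect runs the other way, and particles taken from pH 7–8 should give channels about ten times finer. I would not see that in the contact angles, which barely respond. Setting the pH is my priority.

I will make two 4 g lots. Silane is target fraction × mass × specific area × silanol density / Avogadro's number, so at 4 silanols/nm² I need 0.48 mmol for 13% and 0.63 mmol for 17%. Both get grafted at 70 °C in ethanol, water and acetic acid, then washed three times by centrifugation.

I will split each lot three ways, leaving one portion alone and taking the others to pH 7 and pH 8 with 0.1 M NaOH. I must watch the meter, because beyond 10 I would be dissolving silica. My best prospects are 13% at pH 8 and 17% at pH 7.

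Only then will I do two exchanges into 2-propanol, to 30–40 wt%. I want to see sizes near the primary diameter and somewhat more negative mobilities in the adjusted portions.

Each precursor gets 16 wt% particles in roughly 43% 2-propanol, 21% diethyl phthalate and 36% aqueous glycerol (30 wt%) by volume, and is extruded into toluene. For microscopy alone, I will move fibers into hexane with 5 vol% pentanol, saturated with cetyltrimethylammonium bromide, since neat hexane may break them up. I need full radial profiles so that a good rim cannot fool me, and I will note any water cavities.

The link to ionization is not a proven mechanism, and my silica may behave differently. I will trust my six samples over any assumption that more charge is better.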